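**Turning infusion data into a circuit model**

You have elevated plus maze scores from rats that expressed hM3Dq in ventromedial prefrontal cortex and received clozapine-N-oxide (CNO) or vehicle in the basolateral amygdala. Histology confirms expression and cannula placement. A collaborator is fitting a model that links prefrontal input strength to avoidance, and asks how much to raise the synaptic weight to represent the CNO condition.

**Likely problem.** The weight may need to go down. Despite exciting cell bodies, hM3Dq can reduce evoked transmission at these terminals to roughly two-thirds of baseline in slices. Entering an increase could reverse the model's conclusion about what the pathway does. Evidence for suppression is narrow and findings vary by lab, so obtain your own value.

**Remedy.**

1. Express channelrhodopsin in the same projection in new rats, with and without hM3Dq, for about six weeks.
2. Cut amygdala slices free of the source cell bodies. Clamp neurons at −70 mV in picrotoxin and evoke submaximal currents around 100 pA, using two flashes spaced by 50 ms every 30 seconds. Do not use c-Fos in stored tissue as a shortcut, since it does not report release.
3. Record a steady five-minute baseline, introduce 10 μM CNO, and take the mean of the final five minutes. Evaluate 100 × (CNO − baseline)/baseline with a two-sided test.
4. Track the second amplitude divided by the first. A higher ratio with a smaller first current suggests diminished release. Confirm that neither shifts in rats lacking hM3Dq.
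5. Compare drug-free ratios across groups, since an effect of expression itself is possible, though unproven.
6. Give your collaborator the measured direction and the CNO-to-baseline amplitude ratio, with its uncertainty. Mark it as a slice estimate that does not establish the effect in vivo. Describe the manipulation as activation only if transmission rose.
7. Before fitting the maze scores, check that the design crossed receptor expression with drug treatment, and examine locomotion. Altered movement can resemble altered avoidance.

**If transmission does not rise.** These data cannot be taken to show what stronger input does. Consider a new experiment using optogenetic terminal stimulation or activation of retrogradely targeted cell bodies. Validate either one, and allow for recruitment of collaterals.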